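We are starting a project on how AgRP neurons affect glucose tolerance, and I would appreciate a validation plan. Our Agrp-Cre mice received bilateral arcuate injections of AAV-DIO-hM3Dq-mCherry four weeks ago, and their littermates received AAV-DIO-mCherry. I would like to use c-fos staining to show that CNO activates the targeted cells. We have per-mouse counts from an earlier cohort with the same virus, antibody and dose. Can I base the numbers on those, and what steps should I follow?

Yes, you can use c-fos and your earlier counts. The marker becomes a poor guide in AgRP neurons when the DREADD couples to Gs, which can produce CREB phosphorylation and prolonged feeding with no evident c-fos increase. Your virus encodes hM3Dq, a Gq receptor that depolarizes these neurons and induces c-fos, so the standard plan fits.

1. Take the treatment difference, Δ, and between-mouse standard deviation, σ, from your earlier cohort. About 16(σ/Δ)² + 1 mice per group gives 80% power at two-sided α = 0.05. Round up, treat a very small answer cautiously, and allow for missed injections.
2. Randomly assign the hM3Dq mice to CNO or saline. Give the mCherry-only littermates CNO to reveal any effects of the drug alone.
3. Accustom the animals to handling and injections for several days. Work early in the light phase without fasting them beforehand, because hunger activates AgRP neurons.
4. Give your established dose, typically 1 mg/kg intraperitoneally. Remove food from every cage at injection so that eating does not differ between groups, and perfuse two hours later.
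5. Cut sections at matched arcuate levels and immunostain for c-fos and mCherry. Include every group in each staining batch.
6. Assess targeting from mCherry, using criteria written in advance. Do not exclude animals on their c-fos result, since that is the outcome being tested.
7. Have someone blind to treatment count the cells with a fixed threshold. For each animal, calculate 100 × double-labelled cells / mCherry-positive cells.
8. Compare the hM3Dq mice given CNO with each control, and report the differences with confidence intervals. The mouse is the unit of analysis.

A clear increase over both controls confirms activation, and you can then move on to the glucose tests. If none appears, check receptor expression, the CNO preparation and the antibody.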